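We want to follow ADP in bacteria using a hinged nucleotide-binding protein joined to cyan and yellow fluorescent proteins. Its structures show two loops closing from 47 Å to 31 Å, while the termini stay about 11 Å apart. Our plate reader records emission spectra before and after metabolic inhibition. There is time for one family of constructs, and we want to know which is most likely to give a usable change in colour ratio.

The usual approach puts both fluorophores where displacement is greatest, which assumes that only distance matters and that insertion leaves the hinge working. Neither assumption is safe.

The spectra reflect transfer efficiency, E = 1/[1 + (r/R0)^6], at separation r. Since R0^6 = Cκ², with C constant for a given pair and medium,

E/(1 − E) = Cκ²/r^6.

Comparing bound and free states gives

Δln[E/(1 − E)] = Δln κ² − 6Δln r.

If bulky insertions prevent closure, both terms vanish. If closure rotates fluorophores on adjacent termini, the orientation term survives. Halving κ² at fixed distance takes E from 0.50 to 0.33.

Therefore, fuse to the intact protein's termini and sample orientations by crossing all native and circularly permuted donors and acceptors. Transfer trades donor emission for acceptor emission, so select reproducible, opposite peak changes of either sign. Confirm with donor lifetime, and titrate purified hits with ADP, ATP and mixtures, because inhibition changes both nucleotides.

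The algebra shows that rotation can suffice, but experimental support is limited. If this screen fails, test exposed loops.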